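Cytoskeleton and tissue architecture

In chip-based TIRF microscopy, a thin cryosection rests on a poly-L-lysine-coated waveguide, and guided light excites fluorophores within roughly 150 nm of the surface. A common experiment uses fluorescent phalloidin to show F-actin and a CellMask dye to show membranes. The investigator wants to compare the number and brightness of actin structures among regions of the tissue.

A quick count from a doubly stained section can overestimate actin. Together, these stains leave dense bright spots on the waveguide, whether the phalloidin carries Atto647N or Atto565, whereas phalloidin by itself does not. Apply them to consecutive sections on separate chips, and use a nuclear stain to match regions, accepting the loss of fine colocalization. Because membrane dyes also bind the chip, bleach through the waveguide until off-tissue fluorescence plateaus before imaging membranes. The evidence is only qualitative, so verify that the surface around the actin section is clean.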